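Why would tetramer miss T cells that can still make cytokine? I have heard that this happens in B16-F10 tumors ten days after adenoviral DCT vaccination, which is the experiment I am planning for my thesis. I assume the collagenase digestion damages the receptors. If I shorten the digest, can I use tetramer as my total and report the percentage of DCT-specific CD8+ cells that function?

Best answer: Plan on the undercount even with a shorter digest. Tetramer does find fewer DCT-specific cells than IFN-γ staining in those tumors, but the reason is not settled. A likely explanation is that cells with sparse or low-affinity receptors hold tetramer poorly while still reacting to plentiful peptide. Damage during dissociation is another possibility, and you can test your own preparation for it.

Your proposed percentage is the bigger problem. Its denominator is too small, so it hides a real impairment. Relative to blood or spleen responders, the tumor ones are less peptide-sensitive, produce less IFN-γ apiece, and are less likely to make TNF-α or degranulate.

For the main experiment, harvest perfused tumor, blood and spleen, and give each a tetramer tube, a peptide tube and a no-peptide tube. A workable stimulation is 1 µg/mL for five hours, with brefeldin A added an hour in. Let CD3-low and CD8-low cells through your gates, or you will discard responders, including almost all of those in stimulated blood. Subtract the no-peptide signal and show both counts in your thesis. IFN-γ recovers some of what is missed, but it is not a full census either.

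To describe function, take the IFN-γ-positive cells and compare their IFN-γ brightness, TNF-α and CD107a between tissues. Keep the spleen in that comparison, as its responders make more cytokine than those in blood. Titrate peptide in tenfold steps, set each sample's 1 µg/mL response to 100%, and verify that the curve plateaus.

Before the harvest, halve a spleen from a vaccinated mouse. Process one half gently, put the other through your tumor protocol, and run both assays on each. If tumor-style processing opens a gap, improve your handling and then run both assays on the tumors. If it does not, keep your digest and go ahead with both assays as described.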